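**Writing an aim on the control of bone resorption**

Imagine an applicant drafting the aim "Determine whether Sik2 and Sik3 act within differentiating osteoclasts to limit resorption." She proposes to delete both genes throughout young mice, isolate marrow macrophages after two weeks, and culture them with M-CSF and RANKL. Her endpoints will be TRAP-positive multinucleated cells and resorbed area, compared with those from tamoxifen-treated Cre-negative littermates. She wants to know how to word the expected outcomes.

A culture of knockout marrow measures what that marrow can produce, which may overstate what the gene does during differentiation. Body-wide loss of Sik2 and Sik3 yields macrophages that form more osteoclasts, whereas their loss in cultured macrophages causes no detectable change in differentiation or resorption. As drafted, the aim would invite the wrong conclusion.

The proposal needs a parallel experiment in which the genes remain intact until after isolation. Macrophages are expanded from tamoxifen-naive floxed mice carrying or lacking CreERt2. Each preparation is exposed to 300 nM 4-hydroxytamoxifen or vehicle for three days, rested for three, and tested for loss of both genes before RANKL is added. Each experiment has its own identically treated Cre-negative controls.

The outcomes paragraph should reserve "cell-intrinsic" for a phenotype that both experiments produce. For these genes, the applicant should anticipate greater osteoclast-forming capacity after deletion in vivo, with no detectable role from macrophages onward. Since either the animal's environment or an action in earlier progenitors might account for the difference, she should propose mixed marrow chimeras as the next subaim.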